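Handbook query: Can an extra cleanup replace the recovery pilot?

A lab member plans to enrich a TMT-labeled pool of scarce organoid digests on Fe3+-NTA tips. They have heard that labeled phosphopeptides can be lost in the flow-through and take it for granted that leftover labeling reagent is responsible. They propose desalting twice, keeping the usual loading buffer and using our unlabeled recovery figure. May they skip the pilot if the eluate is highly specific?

No. Leftover reagent is one possible cause, but the tag itself probably weakens retention, and desalting leaves it attached.

1. Label half of an expendable digest, mock-label the rest, and give both the proposed cleanup. This tests the shortcut without spending organoids.
2. Load equal amounts of each in our usual buffer and in 0.5% acetic acid, equilibrating the latter tips with that acid at pH 3.0. This is the first remedy to try when labeled peptides escape.
3. Re-enrich flow-throughs and washes, and compare fractions of phosphopeptide signal lost. Specificity overlooks this material, and reporter ratios can stay normal because channels escape together.
4. Check which half suffers. Extra loss with TMT implicates the label or its by-products without distinguishing them. Matching losses point to buffer, handling or capacity.
5. Compare labeled standards added before and after enrichment, because a second pass misses peptides that never bind.
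6. Keep our buffer if labeled losses are small, or take the milder load if it loses less with acceptable specificity. Budget the organoids from that labeled recovery.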